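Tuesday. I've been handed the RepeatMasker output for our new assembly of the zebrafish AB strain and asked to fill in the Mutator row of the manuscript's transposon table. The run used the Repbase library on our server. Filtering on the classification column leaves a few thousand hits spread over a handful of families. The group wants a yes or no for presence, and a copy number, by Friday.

Adding up rows would take a minute, but that column only repeats what the library says. My thousands of hits really amount to a handful of claims, one per consensus. Zebrafish Mutator entries in Repbase have lacked transposase support, even those called autonomous, so the entire number could go. Tightening the cutoff would just give me better matches to the same entries.

Releases change, so I'll examine ours. I need each consensus translated in all six frames and a reference set of diverse Mutator-like, hAT and P transposases that omits these entries. Then I'll use MUSCLE to add candidates to a curated DDE alignment and inspect the three catalytic positions and their conserved neighbourhoods. Borderline sequences get a maximum-likelihood tree only if they align. A zinc finger or a 9 bp target duplication won't persuade me alone.

I should also confirm that withheld, divergent Mutator elements pass, and run tBLASTn on the assembly in case the library missed something real.

Friday's number will cover validated families only. If there aren't any, the row reads "none confirmed", with a footnote giving the raw tally and explaining that ancient elements could have lost the domain.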